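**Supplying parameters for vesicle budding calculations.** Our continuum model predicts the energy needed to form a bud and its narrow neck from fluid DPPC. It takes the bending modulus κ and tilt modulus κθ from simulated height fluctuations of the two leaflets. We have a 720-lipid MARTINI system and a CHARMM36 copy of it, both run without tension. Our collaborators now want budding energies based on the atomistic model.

These fluctuations arise from thermal waves that both leaflets share only below a decoupling wavevector, qd.

1. Enlarge the atomistic system to about 1,800 lipids. Its qd is 0.82 nm⁻¹, against MARTINI's 1.1, so the copy leaves the moduli, and hence the energies, undetermined.
2. Plan microsecond-scale sampling to approach 5% in κ, because long waves relax slowly.
3. Fit the interleaflet height cross-spectrum as C(q) = kT(1/κ + q²/κθ)[1 − (q/qd)⁴]/(L²q⁴), for box side L. Leave qd free, since a wrong value biases the moduli.
4. Use only q < 0.9qd, requiring four or more distinct magnitudes to constrain three parameters.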